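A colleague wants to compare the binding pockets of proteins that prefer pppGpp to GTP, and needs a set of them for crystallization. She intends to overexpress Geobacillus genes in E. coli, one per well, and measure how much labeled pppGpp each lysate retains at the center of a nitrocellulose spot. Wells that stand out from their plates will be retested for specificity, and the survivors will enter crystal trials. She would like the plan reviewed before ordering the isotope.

Testing specificity only on first-round hits is customary, but it cannot recover a protein that the first round passed over. A true target can narrowly fail the plain screen and still be among the strongest hits when GTP is included. Her structural comparison could therefore lack exactly the kind of pocket she wants.

I recommend budgeting lysate and isotope for two full passes at about 0.2 nM ³²P-pppGpp, adding 100 µM unlabeled GTP to one. For each plate in each pass, she should subtract the mean fraction bound from every well and divide by the standard deviation. A score above 2.5 in either pass earns follow-up. Demanding both would throw away what each finds alone. She should expect many plain hits to disappear with GTP, and those may bind both nucleotides.

The benefit rests on a single target from another library, and whether it reflects reduced background or variation between runs is unsettled. I would approve the plan with the second pass added, and start crystal trials on candidates confirmed by purified-protein binding curves.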